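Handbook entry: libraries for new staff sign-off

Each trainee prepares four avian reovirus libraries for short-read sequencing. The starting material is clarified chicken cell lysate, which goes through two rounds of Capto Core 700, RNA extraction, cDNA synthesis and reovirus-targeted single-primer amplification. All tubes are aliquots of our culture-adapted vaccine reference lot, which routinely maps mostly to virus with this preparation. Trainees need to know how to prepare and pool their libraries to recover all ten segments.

1. Confirm the lot number. Field isolates prepared this way typically give only about 1–5% viral reads and need host rRNA depletion before reverse transcription. These tubes all hold a reference lot already known to yield mostly virus, so that concern does not apply.
2. Use resin and amplification as usual, because they already enrich this material sufficiently.
3. Pool for 200× mean depth using the lot's established viral fraction, since it describes the very material being sequenced.
4. Check coverage on all ten segments, because an average can conceal gaps.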